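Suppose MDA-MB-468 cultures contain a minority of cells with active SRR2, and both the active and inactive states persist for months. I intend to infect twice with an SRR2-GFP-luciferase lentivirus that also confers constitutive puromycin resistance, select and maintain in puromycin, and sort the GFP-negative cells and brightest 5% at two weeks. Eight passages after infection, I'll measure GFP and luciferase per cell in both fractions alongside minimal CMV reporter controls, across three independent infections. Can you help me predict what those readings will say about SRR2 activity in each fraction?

Let's start with what a dark cell could be. It might have inactive SRR2, or it might have no reporter. Even if two infections left half the cells untransduced, puromycin typically kills those within three to five days, well before our two-week sort. Continued selection also removes cells that lose or silence the whole provirus. Selective loss of the reporter cassette is possible, but it would have to affect much of the dark population to mislead us, which is unlikely.

Next we set the clocks side by side. Eight passages take roughly four weeks, leaving about two weeks after sorting. GFP has a half-life of roughly a day and ordinary firefly luciferase a few hours, while division dilutes both perhaps a hundredfold. We will therefore be reading fresh expression. The states last months, so most cells will still be in the one we sorted.

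We might also enrich for extra copies or favourable integration sites in the brightest 5%. That could inflate the difference a few-fold, but a few extra copies of a background-level reporter would hardly create a distinct bright population.

So we expect the bright fraction to retain clearly higher GFP and luciferase per cell, and the negative fraction to stay near the minimal CMV control, in all three infections. The bright cells may slip somewhat from their sorted extreme. We can read this as persistent high versus low or undetectable SRR2 activity, while treating the exact fold difference as specific to this reporter.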